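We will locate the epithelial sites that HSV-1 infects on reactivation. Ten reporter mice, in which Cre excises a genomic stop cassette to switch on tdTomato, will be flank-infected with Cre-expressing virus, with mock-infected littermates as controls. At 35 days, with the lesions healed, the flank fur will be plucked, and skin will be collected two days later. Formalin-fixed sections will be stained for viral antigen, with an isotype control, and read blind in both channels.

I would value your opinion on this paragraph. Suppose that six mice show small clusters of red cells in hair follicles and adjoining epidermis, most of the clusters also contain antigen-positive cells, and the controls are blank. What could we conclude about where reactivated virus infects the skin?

The obvious reading is that reactivated virus infects hair follicles and the adjoining epidermis. However, tdTomato is permanent and heritable, so could these clusters simply descend from survivors of the original infection? Red fluorescence alone could not exclude that, and mock-infected controls would not help. But most clusters also contain viral antigen, which is not maintained as cells divide and should have cleared from healed skin weeks before day 37. Its presence indicates current infection, whenever the cells turned red. The few clusters without antigen remain undated, but the conclusion does not depend on them. The reading holds: in these six mice, recurrent virus infected follicular epithelium and neighbouring epidermis.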